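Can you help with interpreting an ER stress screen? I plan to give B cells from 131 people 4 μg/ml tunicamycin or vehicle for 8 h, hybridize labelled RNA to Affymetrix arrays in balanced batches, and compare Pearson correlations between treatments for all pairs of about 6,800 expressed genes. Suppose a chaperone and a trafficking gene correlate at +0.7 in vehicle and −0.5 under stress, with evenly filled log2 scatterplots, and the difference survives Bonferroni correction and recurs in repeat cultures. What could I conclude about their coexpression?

Correlation depends partly on how widely people differ, so it is worth asking whether tunicamycin could have changed the spread of expression while leaving the relationship intact. If stress drove the chaperone to a similar high level in everyone, measurement noise would make up more of the remaining variation, and +0.7 could fall toward zero. A wider spread could strengthen it. However, narrowing or widening the range along the same positive relationship would not turn it into −0.5. That requires the covariance itself to change sign.

The difference is also far beyond sampling error. On Fisher's scale, the correlations are about 1.4 apart, with a standard error of roughly 0.125 if the conditions are treated as independent. Your formal test should account for the shared donors, but about 11 standard errors comfortably exceeds the six or so needed for 23 million pairs. Evenly filled scatterplots show that a few outliers or separate clusters are not driving it, while balanced batches and recurrence in fresh cultures make a processing accident implausible.

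You could conclude that this pair's coexpression reverses with treatment. In vehicle, people whose B cells express more of the chaperone tend to express more of the trafficking gene, whereas after 8 h of tunicamycin they tend to express less. That is real, reproducible differential coexpression, and it makes the pair a good candidate for mechanistic follow-up.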